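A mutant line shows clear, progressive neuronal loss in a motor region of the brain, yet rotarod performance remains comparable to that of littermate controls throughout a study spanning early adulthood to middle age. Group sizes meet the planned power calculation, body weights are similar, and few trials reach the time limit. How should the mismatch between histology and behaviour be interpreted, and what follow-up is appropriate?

If the same mice were retested, practice may be hiding a deficit. A few sessions may let mutants catch up, even with equal exposure, adequate power and no ceiling effect. Alternatively, surviving circuits compensate well enough for rotarod, which is insensitive to many fine motor deficits. Report the result with its confidence interval and testing history.

- Check the earliest trials by sex, then test naive littermates at middle age. Failing that, run an unfamiliar, rapidly reversing rod alongside the usual protocol.
- Test more sensitively, using narrow beam foot slips and gait analysis for cerebellum, skilled reaching for motor cortex, or the pole test for basal ganglia.
- Examine older animals, since loss may not yet have crossed the threshold for symptoms.
- Confirm the loss by blinded stereology with an independent stain, because marker downregulation can mimic cell death.

A deficit confined to naive mice would suggest masking by practice. Deficits on new or finer tasks could reflect that or task insensitivity, whereas late onset would suggest exhausted reserve. If all are absent, look for compensation directly through terminal density or recordings from surviving neurons.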